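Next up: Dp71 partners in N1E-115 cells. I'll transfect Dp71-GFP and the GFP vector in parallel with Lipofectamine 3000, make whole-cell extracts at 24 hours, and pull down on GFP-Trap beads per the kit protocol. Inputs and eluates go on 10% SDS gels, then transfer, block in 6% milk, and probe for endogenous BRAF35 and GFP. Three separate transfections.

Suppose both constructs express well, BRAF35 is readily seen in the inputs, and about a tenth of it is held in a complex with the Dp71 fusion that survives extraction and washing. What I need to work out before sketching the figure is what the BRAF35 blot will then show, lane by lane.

GFP-Trap uses a small nanobody covalently attached to the beads, so no IgG heavy or light chains will appear in the eluates to obscure BRAF35. It captures GFP and the fusion alike, along with anything stably bound.

Both input lanes should show similar BRAF35 bands at about 35 kDa. The GFP-only eluate should be blank or nearly so. The Dp71-GFP eluate should show a clear band at the input position. With efficient capture, 2% loaded as input and the whole eluate run, it would be up to roughly five times the input intensity.

The GFP panel underneath should show about 27 kDa for GFP and about 100 kDa for the fusion.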